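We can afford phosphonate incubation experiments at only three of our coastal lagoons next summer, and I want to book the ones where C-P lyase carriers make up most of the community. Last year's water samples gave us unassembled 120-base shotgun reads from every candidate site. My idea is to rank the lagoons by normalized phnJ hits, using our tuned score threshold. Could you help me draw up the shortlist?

Test the ranking before booking. Stray short-read matches can lift phnJ roughly tenfold where carriers are scarce, promoting the wrong lagoons despite your threshold.

Build separate rankings from phnI, phnJ and phnM. Score each as (hits ÷ length ÷ average copies per carrier) over the mean length-adjusted hits of universal single-copy genes. Check that the scores roughly match, point to the same taxa and order the sites alike. Where they conflict, rescore using only taxa represented in every subunit. Choose lagoons where all three stay high, letting the lower plausible score provisionally decide unresolved cases.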